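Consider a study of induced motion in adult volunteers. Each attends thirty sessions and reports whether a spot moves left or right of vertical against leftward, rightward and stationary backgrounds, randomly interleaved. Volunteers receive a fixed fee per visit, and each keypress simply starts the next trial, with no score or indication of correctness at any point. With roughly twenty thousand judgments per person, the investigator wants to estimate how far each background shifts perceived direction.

Lengthy testing can shrink a measured illusion when outcomes depend on the answers. An animal paid for reporting physical direction learns to offset its percept, and may do so even when ambiguous trials are paid randomly. Such experiments call for a reward boundary that tracks the estimated perceptual bias.

These volunteers receive no feedback, and their fee is independent of their choices. Nothing tells them that compensating would help, and there is no reward boundary to position. Ordinary psychometric analysis is appropriate.

For each person and background, fit

Pr(right) = λ + (1 − 2λ)Φ((x − μ)/σ)

by maximum likelihood, where x is direction, Φ the cumulative normal, λ the lapse rate, μ the midpoint and σ the spread. Subtract the stationary background's midpoint from each moving background's midpoint. This removes any decision bias common to the conditions and gives the induced shift.

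Report leftward and rightward effects separately, since their magnitudes may differ. Obtain confidence intervals by resampling whole sessions, and inspect the fitted curves against the observed proportions as usual.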